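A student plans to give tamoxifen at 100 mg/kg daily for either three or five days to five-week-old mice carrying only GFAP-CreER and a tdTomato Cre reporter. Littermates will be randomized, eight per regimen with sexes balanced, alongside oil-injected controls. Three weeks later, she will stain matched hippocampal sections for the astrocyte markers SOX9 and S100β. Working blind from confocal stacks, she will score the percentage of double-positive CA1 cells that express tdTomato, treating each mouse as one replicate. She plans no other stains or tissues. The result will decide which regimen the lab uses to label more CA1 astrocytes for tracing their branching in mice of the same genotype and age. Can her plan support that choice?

So what she's counting is the share of SOX9 and S100β double-positive cells in CA1 that have recombined the reporter. Could something other than an astrocyte get into that count? GFAP-CreER also hits neural stem cells, but the hippocampal ones sit in the dentate gyrus and supply granule neurons there. S100β alone can pick up some oligodendrocyte-lineage cells, but requiring SOX9 largely takes care of those. A red process wrapped around an unlabeled cell could fool her in a flat image, though confocal stacks let her see whether the soma itself is filled. And the oil controls will show any recombination without tamoxifen.

Could she miss cells that really did recombine? Three weeks is ample for tdTomato to accumulate, so a two-day difference in dosing shouldn't affect detection. Astrocytes lacking either marker would drop out, but these markers cover most CA1 astrocytes by eight weeks. If the extra tamoxifen raises GFAP promoter activity and recruits more cells, those are still labeled astrocytes, which is what she wants.

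Then there's whether the count fits the use. Dense labeling can blur the boundaries between neighbors, but astrocytes occupy largely separate territories, so their main branches can be followed outward from each soma. I'd worry about recombination in other tissues if Cre were also deleting a gene, but these mice carry only the driver and reporter. And the tracing will use the same genotype, age and region, so she isn't extrapolating.

Eight mice per regimen could miss a small difference, though a small difference would matter little for this choice. With littermates randomized, sexes balanced and scoring blind, I don't see anything that another stain or tissue would change. Her plan supports the choice, and she should run it as it stands.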